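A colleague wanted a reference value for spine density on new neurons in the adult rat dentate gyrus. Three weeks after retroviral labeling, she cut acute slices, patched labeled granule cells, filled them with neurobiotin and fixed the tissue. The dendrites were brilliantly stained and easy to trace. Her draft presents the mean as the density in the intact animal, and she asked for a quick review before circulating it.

The mean needs a perfusion-fixed comparison matched for cell age and dendritic layer. Young mouse granule cells can show about 45% lower density after slicing and filling, even when brightly stained, possibly because new spines retract. Spine gains in sliced CA1 offer no reassurance, since they concern unpatched cells of another type. The mouse evidence is thin, so she should measure her own rat factor by dividing mean filled density by mean perfused density. If she later adds treatments, ratios calculated within one preparation should transfer better than absolute densities.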